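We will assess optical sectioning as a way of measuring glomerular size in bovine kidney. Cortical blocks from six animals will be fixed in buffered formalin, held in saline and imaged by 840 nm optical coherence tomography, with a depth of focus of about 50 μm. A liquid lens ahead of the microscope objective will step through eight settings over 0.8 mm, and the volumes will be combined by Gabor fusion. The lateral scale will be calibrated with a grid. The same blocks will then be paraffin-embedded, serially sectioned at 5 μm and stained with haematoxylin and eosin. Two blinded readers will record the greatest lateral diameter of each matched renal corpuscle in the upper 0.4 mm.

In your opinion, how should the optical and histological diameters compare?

The two measurements should correlate closely, with the optical diameters consistently larger. Both are made after fixation, but only histology adds dehydration, clearing and paraffin embedding, which typically shrink linear dimensions by roughly 10–20%.

Liquid-lens refocusing could soften the image at some depths, as could focal steps wider than the depth of focus. However, bovine corpuscles are roughly 200 μm across, so a few micrometres of edge blur would add little error beside shrinkage of tens of micrometres. Grid-calibrated lateral measurements avoid the refractive-index correction needed for depth, and 5 μm serial sections will capture each corpuscle's widest profile. The design is sound, and the offset should mainly reflect tissue processing.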